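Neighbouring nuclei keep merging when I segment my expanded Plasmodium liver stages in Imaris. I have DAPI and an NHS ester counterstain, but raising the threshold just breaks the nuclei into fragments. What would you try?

I'd switch from thresholding alone to seeded splitting. Expanded DAPI signal is patchy, so a higher threshold cuts through nuclei before it separates them. In Surfaces, smooth at roughly a tenth of the nuclear diameter, lower the threshold until nuclei are whole, and enable Split Touching Objects. Set the seed diameter from several nuclei measured in Slice view, then adjust the seed quality filter until each has one seed. Increase the diameter if nuclei fragment and decrease it if pairs remain. If your version offers morphological splitting, try that, as it is less affected by bright chromatin spots.

Tune this on a small crop, checking first that the voxel sizes are right and that your diameters use the same scale as the image.

If merging persists, inspect those pairs in XZ and in the NHS ester channel. Merging mainly along z suggests coarse steps or spherical aberration, so use finer steps and a water immersion objective. Where NHS ester shows a rim that DAPI misses, subtract it from DAPI to deepen the gaps before building surfaces, checking that nuclear interiors aren't eroded. If there are no rims, try staining a spare piece with 10 µg/mL DyLight 488 NHS ester in 3% BSA/PBS. In P. falciparum blood stages, BSA brings out the nuclear envelope while plain PBS favours dense organelles, though liver stages may differ.

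You can also train Labkit or the Imaris machine learning segmentation on both channels, painting the gaps as background. Cellpose in 3D, with a little retraining, is my fallback.

For counts alone, Spots is often enough. Check against a hand-counted crop, remembering that some joined nuclei really are dividing and share one envelope.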